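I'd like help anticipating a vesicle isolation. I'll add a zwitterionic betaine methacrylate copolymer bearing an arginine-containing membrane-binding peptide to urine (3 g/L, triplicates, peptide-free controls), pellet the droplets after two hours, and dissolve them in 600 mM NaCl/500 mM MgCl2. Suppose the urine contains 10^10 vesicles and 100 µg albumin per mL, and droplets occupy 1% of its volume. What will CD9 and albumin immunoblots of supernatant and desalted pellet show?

Capture of this kind is usually worked out with liposomes or purified vesicles in defined buffer. It relies on droplets surviving the salt concentration, on accessible anionic membranes, and on little competition for the peptide. Urinary vesicles have suitable membranes. Urine varies in salinity, and a concentrated sample could suppress coacervation, but your 1% droplet volume means that condition is met here.

That leaves the proteins that clean buffer lacks. Albumin is negatively charged and could enter the droplets or bind the arginines. If it partitions evenly, your pellet will contain about 1 µg per mL of urine, leaving 99 µg behind. It would need roughly elevenfold enrichment to put 10% in the pellet, and a hundredfold to put half there. That is unlikely, because hydrated betaine polymers resist protein adsorption and urinary salts screen weak attractions. A vesicle, by contrast, can bind many peptides at once.

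Uromodulin filaments can also trap vesicles and sediment with them. With a gentle droplet spin and fresh, precleared urine, this should be a minor contribution, and it would show up as CD9 in your peptide-free pellet.

With the peptide, you should see a clear CD9 band near 24 kDa in the desalted pellet and a correspondingly weaker signal in the supernatant. Without it, CD9 should remain mostly in the supernatant. Albumin, near 66 kDa, should stay overwhelmingly in the supernatant with both polymers, with roughly one to a few percent in the pellet. A sensitive blot may show that carryover, which is compatible with substantial purification. Load equal fractions of the starting urine to judge recovery, and concentrate the supernatants if needed, since CD9 in unconcentrated urine may be too faint to demonstrate depletion.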